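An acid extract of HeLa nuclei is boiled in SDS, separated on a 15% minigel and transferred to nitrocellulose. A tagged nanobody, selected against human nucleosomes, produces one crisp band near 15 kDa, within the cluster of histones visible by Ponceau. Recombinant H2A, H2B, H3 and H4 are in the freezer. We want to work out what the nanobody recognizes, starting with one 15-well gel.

Load natural partners together as well as separately. This requirement, and the remaining steps, follow from how a band forms.

Electrophoresis sorts denatured chains by mobility, leaving H2A and H2B overlapping. Probing happens later, after SDS removal, when neighbors can probably reassociate. A band therefore locates an epitope without revealing how many chains create it. Isolated histones cannot reproduce an epitope that requires a heterodimer.

To make partnership the only variable, keep each histone's amount constant across lanes. Begin with 0.5–1 µg, adjusted against histone staining in a reactive extract load. Use preassembled complexes or, failing that, equimolar mixtures.

Spillover could create pairs accidentally, so follow ladder and extract in lanes 1 and 2 with H2A, H3, H2B and H4 in lanes 3–6. Assign H2A plus H2B to lane 8, H3 plus H4 to 9, and all four to 10. Repeat ladder, extract and all four in 13–15, with sample buffer elsewhere.

Overlap depends on resolution, so retain the original gel and transfer settings. Failed transfer mimics absent binding, so check Ponceau. Detection reagents can produce bands themselves, so cut through lane 13 and withhold nanobody from the smaller piece.

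It follows that a reactive single histone suffices, whereas a pair reacting without its components implies partner dependence. Signal confined to the four-histone mixture calls for dropping each in turn.

Partner dependence makes two predictions. First, separately blotted partners should react after incubation with their soluble complement and washing, but not after buffer alone. Second, an ELISA should favor complexes containing the pair. Coat singles, H2A–H2B dimers, H3–H4 tetramers and nucleosomes in dilutions from about 10 µg/mL, controlling background with an irrelevant nanobody and coating with conventional histone antibodies. If complexes also fail, investigate modifications, variants or other proteins.

Test both predictions, because the precedent is a single nanobody. Neither test distinguishes contact with both chains from contact with one folded by the other.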